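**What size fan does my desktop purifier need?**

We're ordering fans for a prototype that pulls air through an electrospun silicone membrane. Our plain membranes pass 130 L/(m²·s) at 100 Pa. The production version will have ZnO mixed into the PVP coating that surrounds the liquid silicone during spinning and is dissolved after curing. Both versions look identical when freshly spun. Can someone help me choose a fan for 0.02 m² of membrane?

**Best answer:** Hold the order, because your production membrane may pass almost no air. Spinning ZnO beside uncured silicone can leave a continuous film once the coating dissolves, however good the fibers initially look.

Make plain membranes, cure them (100 °C, 24 hours), and rinse three times with ethanol. Only then attach ZnO from a 0.1–0.35 mg/mL isopropanol bath, using 365 nm light at 5 mW/cm² for two hours. Rinse, dry and measure several. Multiply their airflow by your area: if 130 holds, the fan must deliver 2.6 L/s at 100 Pa.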